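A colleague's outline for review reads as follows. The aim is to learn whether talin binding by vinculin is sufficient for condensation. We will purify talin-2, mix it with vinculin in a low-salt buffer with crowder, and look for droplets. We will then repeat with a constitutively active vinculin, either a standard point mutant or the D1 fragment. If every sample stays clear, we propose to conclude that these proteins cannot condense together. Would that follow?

Most people would reach first for N773A/E775A or D1, and clear samples with those would not justify the conclusion. D1 binds talin yet gives no droplets, probably because full-length vinculin is needed to connect talin dimers. N773A/E775A will probably fail as well, since it addresses only one of two head–tail contacts. In this kind of buffer, talin-2 does condense with full-length vinculin once both are disrupted.

I recommend three changes to the outline.

Specify the active protein as full-length vinculin with N773A/E775A plus K944Q/R945Q/K1061Q, which should produce micrometre-sized droplets.

Run it beside N773A/E775A at two or three protein concentrations and equal salt. Premix, dilute into the crowded buffer, and image after an hour at room temperature.

Use wild type and an A50I version of the five-mutation protein, which cannot bind talin, as negative controls. Droplets in these would suggest nonspecific condensation or already-open talin. Droplets with N773A/E775A alongside clear controls would show that one disrupted contact suffices in your conditions.

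Approve the plan once the five-mutation protein is included.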